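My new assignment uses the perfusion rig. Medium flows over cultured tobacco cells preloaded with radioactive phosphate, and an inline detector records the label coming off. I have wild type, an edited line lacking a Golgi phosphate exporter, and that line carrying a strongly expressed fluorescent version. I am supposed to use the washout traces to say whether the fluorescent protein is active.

Each trace adds together all the label leaving the cells, whatever its route. Cells lacking the exporter apparently secrete phosphate trapped in the Golgi. Cells making far too much may place a little at the plasma membrane, where it probably releases phosphate directly. My detector could report equally high losses for both, even if the tagged line grows well and looks punctate.

So I need two or more native-promoter lines in the edited background, with transcripts checked against wild type. I will perfuse all genotypes with unlabeled phosphate at the same flow, collect the effluent, and count the cells at the end. Fractional efflux is cumulative effluent counts / (cumulative effluent counts + remaining cell counts). If the native-promoter lines match wild type, the protein is active.

The strong construct answers another question, which I will ask in wild-type cells against empty vector. Extra phosphate release with unchanged sulfate release and faint signal overlapping a plasma membrane marker would suggest misplaced, working protein. That would still be an inference, because the rig cannot identify the exit route.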